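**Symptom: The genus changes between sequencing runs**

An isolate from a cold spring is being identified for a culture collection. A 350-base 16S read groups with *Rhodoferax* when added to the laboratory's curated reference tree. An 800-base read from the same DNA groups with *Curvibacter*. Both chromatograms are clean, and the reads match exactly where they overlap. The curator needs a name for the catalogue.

**Possible cause:** Short reads may lack distinguishing bases, but small errors in the reference alignment can also shift placements. Even curated labels can span genera, as Lhab-A2 apparently does with *Limnohabitans* and *Polaromonas* relatives. Changing tree algorithms preserves such errors.

**Remedy:** Supplement the references with near-full-length sequences from cultured representatives of every neighbouring genus. Delete all gaps, then align references and reads afresh with MAFFT. Compare untrimmed trees with trees cut to each read's region. Accept only a genus supported across lengths. If placement still moves, catalogue the family and database label.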